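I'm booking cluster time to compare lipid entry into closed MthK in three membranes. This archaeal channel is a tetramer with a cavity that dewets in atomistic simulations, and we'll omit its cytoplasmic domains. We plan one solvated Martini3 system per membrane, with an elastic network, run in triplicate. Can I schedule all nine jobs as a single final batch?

Leave room for eighteen. You're stiffening a protein whose behaviour may depend on small movements, and that can strand a simulation short of the intended state however long it runs.

The related BK channel also dewets atomistically, yet can stay wet in Martini3, possibly because of its network. If MthK does likewise, you could underestimate entry and report a membrane preference that the dry, closed pore lacks. For your channel this is a suspicion, which comparing wet and dry pores should settle.

Book a short pilot first. Count cavity water, and tune a spherical restraint that repels only water until the emptied cavity alone stays dry. BK's 1.1 nm radius is just a starting guess. Then schedule every membrane with and without exclusion, in triplicate, for tens of microseconds per condition, using identical weak backbone restraints. Report the wet and dry rankings separately.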